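A calcium-free wash is supposed to let an ion channel recover from calcium-driven inactivation. Human TRPM2 stays inactive in the ordinary wash, probably because it clings to the traces of calcium that remain. A stronger calcium-binding agent, used without magnesium or the channel's activator, allows partial recovery.

A control culture can mislead in a related way. Given ferric chloride in neutral phosphate medium, *Pseudomonas putida* makes abundant pyoverdine, an iron-scavenging pigment, so adding more fails to reveal that the pigment promotes its own synthesis. The mechanisms differ, but neither "without" condition truly lacks the agent.

**Worked case**

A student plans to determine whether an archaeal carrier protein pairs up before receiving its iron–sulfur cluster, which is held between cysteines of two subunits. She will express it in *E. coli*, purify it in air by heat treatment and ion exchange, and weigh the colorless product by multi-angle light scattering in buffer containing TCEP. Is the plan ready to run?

Her conclusion rests on a "without" condition that nobody has verified. Where the background provides an agent or its substitute, the response is already present and the agent seems unnecessary. Here, traces of zinc could hold the cysteines together, much as residual calcium is thought to hold the channel inactive. Light scattering would accurately report a dimer, and she would wrongly infer that assembly needs no cluster. TCEP excludes only disulfides.

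For this protein that is a suspicion, but the plan should test it. A colorless scaffold can purify as an apparently metal-bridged dimer, so purified size does not establish the metal-free state. She should compare untreated protein with protein kept overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. She also needs a folded cysteine-to-alanine mutant, and anaerobic cluster add-back after removing the chelator. Cluster-driven assembly should give a stripped monomer that dimerizes on loading, and a mutant that cannot. She should accept a protein interface as likely only if the dimer survives both mutation and verified metal removal.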